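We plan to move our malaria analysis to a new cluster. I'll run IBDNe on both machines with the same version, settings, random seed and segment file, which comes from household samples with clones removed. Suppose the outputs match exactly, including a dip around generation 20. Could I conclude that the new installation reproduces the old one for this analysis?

Household samples and a dip at that position do suggest sibling parasites. Extreme pairs can warp a fit far from their own age, and segments from ancestors less than 1.5 generations back can contribute to just such a dip, even with accurate calls. Labs report mixed results on this, so anyone reading the dip as a bottleneck should check it by simulation.

For that effect to mislead you, though, it would have to differ between the things you are comparing. Both machines receive the same segments, so any contribution from siblings is common to both. Matching output shows reproducibility whether or not the dip is historical. Use the file as it stands, and accept the installation if the outputs agree.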